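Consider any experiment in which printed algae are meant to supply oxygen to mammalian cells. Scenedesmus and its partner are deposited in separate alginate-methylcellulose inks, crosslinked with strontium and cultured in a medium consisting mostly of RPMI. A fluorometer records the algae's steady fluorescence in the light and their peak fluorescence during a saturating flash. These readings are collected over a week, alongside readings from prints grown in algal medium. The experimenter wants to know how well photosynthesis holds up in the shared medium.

Begin with the signal. Steady fluorescence, F, is emitted while photosynthesis is using some of the absorbed light. The flash briefly saturates that route, raising fluorescence to Fm′. The fraction used is therefore Y(II) = (Fm′ − F)/Fm′.

Next, ask what determines this value days after printing. It reflects both the present medium and how the algae entered it. Passing directly from strontium into an RPMI blend can kill them slowly, while controls placed in algal medium escape that transition. The obvious two-group comparison thus confounds transfer with medium, and can condemn a usable recipe.

It follows that both groups should start alike. Remove the crosslinker, immediately cover the prints with TRIS-phosphate (TP) algal medium for five minutes, and then change to the blend. The duration is empirical, as the mechanism is unknown. Seconds help little, whereas five minutes lets yield approach control values in four to seven days. Plain buffer is an untested substitute.

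Finally, read three groups on days one, four and seven. Soaked minus unsoaked yield estimates the benefit of soaking. TP-only minus soaked yield estimates the remaining cost of co-culture, which answers the original question.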